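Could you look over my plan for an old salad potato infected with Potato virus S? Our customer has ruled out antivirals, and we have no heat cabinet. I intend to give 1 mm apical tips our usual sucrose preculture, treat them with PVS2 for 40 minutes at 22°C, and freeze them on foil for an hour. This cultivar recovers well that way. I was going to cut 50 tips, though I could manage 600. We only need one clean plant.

Extend the PVS2 treatment to roughly 135 minutes, aiming for just 3–5% regrowth after freezing. Your 40 minutes will probably return vigorous plants that still carry the virus, since infected cells are likely to be protected as well.

First run small batches at 120, 135 and 150 minutes, as a quarter of an hour can separate good regrowth from almost none. Score true shoots, because mere survival can be many times higher. Don't compromise on a time at which half still regrow, and don't lower regrowth by shortening the soak. Expect both to leave the virus in place. Keep the hour in liquid nitrogen too, since PVS2 by itself doesn't clear it.

Next, enlarge the batch. Multiply the regrowth fraction by the expected clean fraction to get y, and use ln(0.05)/ln(1−y) tips for a 95% chance of success. Guessing 3% and one third gives about 300, so I would cut 400.

Finally, these settings have only limited support, so verify each plant. Run RT-qPCR after three months, and repeat it on the negatives once they have spent three months in the greenhouse.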